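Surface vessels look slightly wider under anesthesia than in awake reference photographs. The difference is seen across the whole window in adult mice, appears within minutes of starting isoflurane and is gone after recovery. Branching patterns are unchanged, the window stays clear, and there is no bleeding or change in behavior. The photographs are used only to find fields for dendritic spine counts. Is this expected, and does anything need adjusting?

Yes, this is expected, and nothing needs adjusting. Isoflurane dilates cerebral vessels, so widening across the window that starts within minutes and reverses on recovery is the normal response.

Keep finding your fields by branch points and vessel crossings, which stay put when diameter changes, and confirm each one by the shape of the dendrite. Your usual maintenance level, typically 1 to 1.5%, with body temperature near 37 °C, is fine as long as it is consistent between sessions. If matching ever feels awkward, take a reference photograph under isoflurane at the next session and use that from then on.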